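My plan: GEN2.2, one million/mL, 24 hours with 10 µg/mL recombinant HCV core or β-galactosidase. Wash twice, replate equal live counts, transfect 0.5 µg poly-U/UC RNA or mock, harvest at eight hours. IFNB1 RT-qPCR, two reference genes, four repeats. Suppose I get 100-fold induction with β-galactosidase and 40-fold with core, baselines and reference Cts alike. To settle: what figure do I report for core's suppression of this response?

RT-qPCR normalized to reference genes measures IFNB1 message relative to the cellular RNA recovered, so cell number largely divides out. Fold induction then compares each stimulated sample with its own mock. Because the baselines are alike, the two inductions can be compared directly.

Could a day in core simply have killed cells? To explain this result through cell loss, roughly 60% of the material would have to be missing and go uncorrected. I am replating equal live counts after washing, and a loss that size over the next eight hours would lower the reference transcripts along with IFNB1. The matching reference Cts give no hint of deteriorating samples either, so killing is not a credible explanation.

The response remaining is 40/100, or 0.40. I will report about 60% suppression of poly-U/UC-induced IFNB1 mRNA at eight hours relative to β-galactosidase, equivalent to a 2.5-fold reduction or about 1.3 cycles. The confidence interval will come from the four paired ΔΔCt differences, converted back to percentages.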